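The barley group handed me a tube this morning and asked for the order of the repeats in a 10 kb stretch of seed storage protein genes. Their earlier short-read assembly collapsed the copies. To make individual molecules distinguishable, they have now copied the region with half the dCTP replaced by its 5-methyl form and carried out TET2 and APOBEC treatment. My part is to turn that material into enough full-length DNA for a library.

I need to borrow their 5-methyl-dCTP, because it belongs in my amplification as well. With only the usual four nucleotides, an enzymatically converted template of this size may leave me an empty lane, whereas adding it can restore a good yield. Base pairing stays the same, so the molecular marks are safe. I will try 100 µM each of methylated and plain dCTP, the remaining nucleotides at 200 µM each, and a long-range enzyme compatible with both uracil and the analogue. The benefit is unproven in barley, so a matched tube without it goes on the same gel.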